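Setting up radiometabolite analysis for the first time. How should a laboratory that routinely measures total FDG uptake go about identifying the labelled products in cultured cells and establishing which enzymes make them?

I would add anion-exchange radio-HPLC to your uptake assay, identify peaks with standards, then assign enzymes by knockdown and rescue.

Start with a million cells and 1 to 2 MBq/mL FDG at a fixed glucose concentration, sampling at 30, 60 and 120 minutes. Wash quickly with ice-cold saline, extract in cold 75% methanol and spin. Count the medium, pellet and extract to establish recovery. Dilute the extract and try a gradient of roughly 10 to 500 mM phosphate. For weak peaks, gamma-count fractions and correct for decay. Radio-TLC is cheaper for screening but resolves less.

Make FDG-6-phosphate with hexokinase and ATP, then add G6PD and NADP to a portion for the phosphogluconate standard, allowing the lactone to hydrolyse. Spike each into an extract. Fluoromannose phosphates and nucleotide sugars may also appear, so confirm important peaks with a second separation, or LC-MS using nonradioactive FDG.

For oxidised products, silence G6PD and H6PD separately and together, using two siRNAs each and checking protein at 72 hours. Express products relative to FDG-6-phosphate so that altered uptake doesn't mislead you, and confirm hits with an siRNA-resistant construct. The inhibitors DHEA and G6PDi-1 are no substitute, since they can raise oxidised FDG products even where G6PD knockdown lowers them. This may not hold in every line, so check any inhibitor against knockdown in yours, and in lysates with both glucose-6-phosphate and FDG-6-phosphate.

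Spend your first session on standards alone, since a 110-minute half-life leaves little time to develop a separation while samples wait.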